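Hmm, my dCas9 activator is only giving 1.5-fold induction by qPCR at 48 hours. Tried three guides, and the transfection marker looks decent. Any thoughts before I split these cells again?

My first bet is that too few cells are getting enough of every component, so the bulk RNA dilutes a real response. A marker can look decent while overstating delivery, especially if it's on a separate plasmid. At this split, seed wells for a validated positive control guide (published human IL1RN or ASCL1 guides are common choices), a nontargeting guide and your three guides pooled. Harvest at 72 hours, and sort the brightest quarter from duplicate wells if you can.

If sorting rescues induction, it's delivery, so enrich routinely or make a stable activator line. If the control fails even in sorted cells, check the activator by western and sequence the constructs. Plain dCas9-VP64 is often weak with single guides, so I'd move to VPR or SAM. If you already use SAM, confirm that the guides carry the MS2 loops and the helper protein is present.

If the control works and your gene doesn't, suspect guide position. Aim roughly 50 to 400 bases upstream of the start site your cells actually use, checked against CAGE data, since the annotated one can be wrong. CRISPick will give you another four to six candidates, which are worth testing as a pool first.

Look at your existing Ct values today, too. A gene that's already strongly expressed may only rise about twofold, and you could be near its ceiling. With Cts above about 33, the 1.5-fold may just be noise, and genomic DNA can hide real induction. Use DNase, include a no-RT control and check that your primers detect the isoform you're targeting. For a silent, methylated promoter, a few days of low dose decitabine can help, with its own nontargeting control.

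Should good guides and a strong activator still fail, try another cell line, or express the cDNA if you just need more protein. Keep some spare cells from this split so that you can repeat whichever condition works straight away.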